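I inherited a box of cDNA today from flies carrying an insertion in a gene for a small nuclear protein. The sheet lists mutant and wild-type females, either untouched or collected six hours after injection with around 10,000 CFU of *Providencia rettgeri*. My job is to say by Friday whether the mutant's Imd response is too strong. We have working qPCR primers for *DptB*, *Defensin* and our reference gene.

Suppose I use those primers and see no difference. Would I believe it? This far into a heavy infection, *DptB* can be blind to a missing inhibitor, perhaps because it has nowhere higher to go. *Defensin* could fail for another reason. With *Listeria* it relies on Imd alone, but with *P. rettgeri* Toll contributes too. If my protein behaves like Pickle and represses only what Relish drives by itself, that shared input could hide its loss.

So I need to order *Attacin D* primers. That transcript is Imd-specific here and can still overshoot. I'll subtract the reference Ct, subtract the average infected wild-type ΔCt, and plot 2^(−ΔΔCt) for all four groups. High *AttD* counts even if *DptB* is flat. High *Defensin* alongside it would hint at a general brake, while normal *Defensin* would hint at a selective one.

Not every lab sees this pattern, so I should infect *pirk* mutants beside fresh controls and check that *AttD* overshoots in our hands. Friday's answer stays provisional until I have that check and a rescue.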